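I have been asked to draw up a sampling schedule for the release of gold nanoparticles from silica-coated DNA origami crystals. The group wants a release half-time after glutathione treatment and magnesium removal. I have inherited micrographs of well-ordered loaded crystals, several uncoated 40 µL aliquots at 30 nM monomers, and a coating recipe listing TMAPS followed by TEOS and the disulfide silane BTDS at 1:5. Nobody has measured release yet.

A half-time only means something if these crystals can open, so I should settle that first. With two silicon atoms per molecule, BTDS provides ten of every eleven in the blend. It is tempting to assume an equally cleavable shell, but that fraction only describes what goes into the tube. TEOS probably builds a permanent network while the bulkier BTDS lags behind. I could spend weeks sampling intact crystals and mistake a flat curve for slow release.

I will coat fresh aliquots without TEOS, using plenty of BTDS to make up for its slow growth.

1. I will dilute TMAPS 1:9 in methanol, add 0.75 µL per aliquot, and shake at 4°C for 30 minutes.
2. I will add about 1.9 µL of neat BTDS, bring the tubes to room temperature in stages over about eight hours, and leave them shaking overnight.
3. I will give half the material fresh 10 mM glutathione for three hours, hold the rest without it, and wash both.
4. I will transfer both to magnesium-free Tris-acetate-EDTA for at least three hours, along with bare and TEOS-coated crystals.
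5. I will check by electron microscopy that only the bare and reduced BTDS crystals have collapsed. If the unreduced ones collapse too, I need more BTDS and a longer reaction.

Leftover silicon after reduction will not worry me, because protection can disappear while much of the silica remains.

The case against blending rests on little evidence, and other groups' experience is mixed, so I will test the inherited recipe alongside mine. Once a coating passes, I can run a pilot with widely spaced samples, then concentrate the final time points where free gold rises. Unreduced crystals will give me the leakage baseline.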